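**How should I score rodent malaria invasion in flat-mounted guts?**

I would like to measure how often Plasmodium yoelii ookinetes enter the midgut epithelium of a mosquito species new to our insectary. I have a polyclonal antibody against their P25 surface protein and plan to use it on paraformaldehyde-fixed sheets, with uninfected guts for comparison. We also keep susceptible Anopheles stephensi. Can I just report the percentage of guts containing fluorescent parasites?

**Best answer:** First prove that you can see them. With P. falciparum, antibody 32F71 leaves heavily infected, paraformaldehyde-fixed sheets blank, exactly like uninfected controls. That evidence is sparse, unexplained and may not extend to your antibody.

Apply your exact protocol to infected A. stephensi during P. yoelii invasion, alongside uninfected guts, and save some for oocyst counts. Blank sheets with many oocysts indicate failed detection. If both are negative, repeat the feed. Until you see labelled ookinetes within the epithelium and clean controls, calculate your percentage from Giemsa-stained serial sections.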